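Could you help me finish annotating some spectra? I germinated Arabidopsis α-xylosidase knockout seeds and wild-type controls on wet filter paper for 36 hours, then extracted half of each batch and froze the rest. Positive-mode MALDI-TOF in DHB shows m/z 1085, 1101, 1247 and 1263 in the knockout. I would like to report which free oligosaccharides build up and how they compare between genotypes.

The usual approach is to call these the sodium and potassium adducts of Hex₄Pent₃ and Hex₅Pent₃ and total each pair. However, an extra oxygen gives a sodium adduct only 0.021 Da from the potassium adduct, and your knockout may be rich in oxidized sugars. Totaling would conceal them.

Take the frozen halves into 70% ethanol without glycanase, and treat an unmodified standard identically to catch handling artifacts. Spin, dry the supernatants and dissolve them in water. Run size-exclusion chromatography in 50 mM ammonium formate with 0.1% formic acid, coupled to high-resolution negative electrospray.

Plot 1061.341 with 1077.336, and 1223.394 with 1239.389. Potassium cannot explain a 15.995 Da gap between these deprotonated ions. Next, fragment the heavier members and look for 941 and 1103, respectively. These represent losses of 136 Da, where an ordinary reducing-end hexose loses 120 Da, and they locate the oxygen on that residue.

Compare genotypes one form at a time, normalizing to sucrose if it holds steady. Avoid molar percentages without standards. Meanwhile, describe 1101 and 1263 as oxidized sodium adducts, unmodified potassium adducts, or both.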